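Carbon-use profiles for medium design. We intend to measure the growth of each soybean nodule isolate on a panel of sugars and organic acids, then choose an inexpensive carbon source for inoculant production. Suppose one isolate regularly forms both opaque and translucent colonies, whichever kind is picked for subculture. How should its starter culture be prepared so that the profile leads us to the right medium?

Such an isolate can be two bacteria that streaking fails to part. Its profile could then select a medium that feeds the wrong one.

1. Restreak part of a colony, to provide an untreated control.
2. Split the rest between buffer alone and buffered sodium deoxycholate, and vortex for five minutes at maximum speed to disperse it. The detergent procedure has worked in practice, although its advantage over buffer is untested.
3. Screen several dilute concentrations and keep one that spares both types, because a killed partner gives false purity.
4. Plate dilutions and wait a week or longer, so that slow growers appear.
5. Replate several colonies of each type and run BOX-PCR. True-breeding lines with reproducibly distinct fingerprints indicate two organisms, whereas matching ones suggest variants of one.
6. Withhold any culture that still gives both types and mark its purity unresolved, since the cells may not have separated.

Prepare a separate starter from each stable line, confirm which lines nodulate soybean, and choose the medium from the intended symbiont's own profile.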